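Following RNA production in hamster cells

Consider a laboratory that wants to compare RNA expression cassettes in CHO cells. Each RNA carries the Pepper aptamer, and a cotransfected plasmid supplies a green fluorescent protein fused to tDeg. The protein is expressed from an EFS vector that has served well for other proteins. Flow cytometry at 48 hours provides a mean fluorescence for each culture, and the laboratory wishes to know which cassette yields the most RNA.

Fluorescence is informative here only if the cell destroys reporter that Pepper has not bound. When synthesis outruns destruction, cells glow without the RNA and differences between cassettes shrink. When synthesis is too low, little reporter is available to protect. The first task is to find the expression range between these extremes.

Even a moderate promoter can miss that range. In transiently transfected HEK293T cells, EFS can be expected to give bright controls and about twofold activation. UbC gives about tenfold and the weaker miniCMV about sixfold, both with nearly dark controls. These guides rest on sparse evidence for a four-copy reporter at 24 hours, and the overload has not been measured directly. Hamster cells at 48 hours need their own comparison.

Begin by placing the same reporter under UbC and miniCMV alongside the EFS version. Reducing the EFS plasmid dose is another option, though it must be tested. Transfect each construct with and without one reference Pepper cassette, keep aptamer expression comparable, and read at 48 hours.

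For each promoter, calculate activation as mean fluorescence with Pepper divided by mean fluorescence without Pepper. Report whether autofluorescence was subtracted, as this increases the value. Select the highest activation that also provides a nearly dark control and a usable signal.

Next, verify degradation using an untagged reporter with the same promoter. The tag should cut fluorescence by around 90%, and inhibiting the proteasome with MG132 should partly reverse the loss. A correctly assembled reporter that remains bright calls for a qRT-PCR comparison of transcript levels and a weaker promoter.

If more signal is needed, use a brighter molecule, such as a twelve-unit split-GFP design. For nuclear RNA, add an N-terminal nuclear localization signal. Only then compare the cassettes. This promoter ranking does not extend to reporters that stay dark by means other than degradation.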